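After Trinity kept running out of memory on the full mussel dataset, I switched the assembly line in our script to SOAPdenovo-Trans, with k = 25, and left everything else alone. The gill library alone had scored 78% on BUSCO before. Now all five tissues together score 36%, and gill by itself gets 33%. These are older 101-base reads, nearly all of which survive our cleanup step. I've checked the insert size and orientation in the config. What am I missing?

My best bet is that your cleanup is too gentle for SOAPdenovo-Trans. At k = 25, light trimming that suits Trinity can cost it half its BUSCO genes, probably because leftover errors and adapters break up its graph. Gill alone fell from 78% to 33%, so pooling isn't the main problem.

Correct the raw reads with Rcorrector, then run Trimmomatic with adapter clipping followed by SLIDINGWINDOW:4:15 and MINLEN:30, even if a quarter of the reads go. Check the encoding, adapters and tail quality in FastQC, since older reads may use Phred+64, which looks uniformly excellent to a trimmer told to expect Phred+33. Also look at the old Trinity line, because if it included --trimmomatic, you removed that trimming along with it, as well as Trinity's default normalisation.

Trimming may not close the whole gap. Mussels are extremely heterozygous, and SOAPdenovo-Trans tends to cope less well with the resulting branches in the graph. The same k doesn't make the two programs equivalent.

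Before rerunning anything, make sure BUSCO is reading the .scafSeq file rather than .contig, with the same lineage and transcriptome mode as before. Check that max_rd_len is 101, asm_flags is 3 and gap filling is on with -F, since runs of Ns disrupt gene detection. Any downstream filter that expects Trinity headers could also be dropping sequences, so score the untouched output.

Then use gill as your test, changing one thing at a time. Try the recleaned reads, then -M 3 to merge similar paths more aggressively, then k of 21, 31 and 41 (the last needs the 127mer binary). On strictly trimmed reads, k = 21 or merging several k values can sometimes match Trinity's completeness, though merging may cost contiguity and accuracy. A jump after recleaning points to the reads, while gains from the other two point to the graph.

If nothing gets near 78%, stop tuning. Normalise each tissue to about 50-fold coverage, pool them, normalise again and return to Trinity with --min_kmer_cov 2, which saves a lot of memory at the cost of some rare transcripts. If that still won't fit, assemble each tissue separately and merge them with EvidentialGene.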